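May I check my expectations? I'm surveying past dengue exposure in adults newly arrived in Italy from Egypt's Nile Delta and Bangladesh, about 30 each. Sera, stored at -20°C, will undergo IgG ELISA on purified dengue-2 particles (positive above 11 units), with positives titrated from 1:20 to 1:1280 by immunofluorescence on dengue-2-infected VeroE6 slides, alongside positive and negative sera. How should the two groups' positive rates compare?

Going by dengue exposure alone, I'd expect a wide gap. Dengue circulates heavily in Bangladesh, particularly in the cities, whereas Egypt's recent transmission has been limited and mostly along the Red Sea coast and in Upper Egypt. Few adults from the Delta should have had it.

But what else have they met? West Nile virus is endemic in the Delta, and a substantial share of adults there carry IgG to it, very roughly a fifth to a half depending on age and locality. Your purified particles display the envelope protein, whose fusion loop is highly conserved among flaviviruses, so many West Nile sera will bind them. Among 30 Egyptians, that could plausibly give several to a dozen positives without a single dengue infection.

Would immunofluorescence weed those out? Infected cells contain the same envelope protein, so the same antibodies will stain them, and the two assays will tend to agree. Cross-reactive titres are often lower, but they overlap with those from old dengue infections, and you have no second virus to compare against. Your control sera only show that the assays are working.

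Nor will the error cancel between groups. Japanese encephalitis may add some Bangladeshi positives, but most there should still be true dengue, whereas cross-reaction could account for nearly all the Egyptian ones. I'd therefore test positives by neutralisation against the four dengue serotypes and West Nile in parallel, adding Japanese encephalitis for the Bangladeshis, and record travel and flavivirus vaccinations.

Bangladesh will probably still come out higher, but expect a sizeable Egyptian positive rate that narrows the gap, perhaps beyond what 30 per group can distinguish. Those Egyptian positives will probably reflect mostly West Nile infection, so report the results as flavivirus IgG until neutralisation sorts them out.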